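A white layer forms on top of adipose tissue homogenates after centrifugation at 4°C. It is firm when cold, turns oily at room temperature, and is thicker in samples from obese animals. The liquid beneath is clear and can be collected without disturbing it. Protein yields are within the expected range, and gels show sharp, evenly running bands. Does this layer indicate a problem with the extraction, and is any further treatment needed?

No, this is the normal fat cake, and your extraction needs no further treatment. It is mostly triglyceride released from adipocytes, which floats, firms up in the cold and softens on warming. Tissue from obese animals contains more lipid, so the layer is thicker. Clear lysate, expected yields and sharp bands all indicate that it is separating well.

To keep collection easy:

1. Move tubes straight from the centrifuge to ice, so the cake stays firm.

2. Slide a gel-loading tip or fine needle down the wall and draw off the clear liquid slowly, leaving a little behind to avoid both fat and pellet.

3. Wipe the outside of the tip before dispensing into a fresh tube, since fat clings to it.

If you accidentally carry some over, another 10 minutes at 12,000 to 16,000 g and 4°C should clear it. Solvent extraction or precipitation would only add work and risk losing protein.

The layer matters mainly if you are studying lipid droplet proteins such as perilipin 1, which can partly remain in it. In that case, extract the cake with SDS buffer and run it alongside the lysate. Otherwise, discard it and carry on.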